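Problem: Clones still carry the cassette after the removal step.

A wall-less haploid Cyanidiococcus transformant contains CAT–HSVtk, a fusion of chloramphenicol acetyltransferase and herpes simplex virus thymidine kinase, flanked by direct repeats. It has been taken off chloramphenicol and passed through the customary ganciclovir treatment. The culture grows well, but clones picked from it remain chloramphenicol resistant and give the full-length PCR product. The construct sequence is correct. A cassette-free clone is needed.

The likely cause is the drug. Although ganciclovir is effective in Galdieria, it only weakly inhibits CAT–HSVtk Cyanidiococcus. Recombinants are rare, so picking more clones from this culture is unlikely to help.

1. Obtain 5-fluoro-2′-deoxyuridine (5-FdU), also sold as floxuridine. Check the label, because 5-fluorouracil and 5-fluoroorotic acid are different compounds.
2. Restart in acidic liquid medium, such as MA, with 10 µg/mL 5-FdU (about 41 µM). Leave out chloramphenicol.
3. Set up treated and untreated cultures of both the transformant and wild type. Add twofold dose steps if your strain or medium is new to this treatment.
4. After 7 days, look for extensive death in the treated transformant and survival of wild type. If all doses only slow growth, try a different HSVtk substrate.
5. Continue incubating the dying culture. Regrowth should come at roughly 21 days.
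6. Test isolated clones with flanking and internal primers and for renewed chloramphenicol sensitivity, since kinase mutants can also survive.

These conditions rest on one haploid background and are not established for walled diploids or Cyanidium.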